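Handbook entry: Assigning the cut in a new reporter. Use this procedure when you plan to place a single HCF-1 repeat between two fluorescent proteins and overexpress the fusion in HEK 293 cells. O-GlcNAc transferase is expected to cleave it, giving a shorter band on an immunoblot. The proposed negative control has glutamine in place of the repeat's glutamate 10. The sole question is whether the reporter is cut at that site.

A hasty report would call any shorter band the cleavage product, although unrelated breakdown can also shorten a fusion protein. The glutamine control guards against that error. Such substitutions mislead when you ask whether cleavage promotes upstream glycosylation, because they lower that glycosylation themselves, and that question needs a docking mutant. Here you are only assigning a cut, and the substitution blocks it whatever happens to the sugars.

1. Make the substitution in an otherwise identical reporter, so that any difference traces to that residue.
2. Transfect wild type and mutant in parallel, and include untransfected cells to reveal background bands.
3. Load comparable amounts of reporter, because weak expression could hide a product.
4. Probe for one of the fluorescent proteins, and check that the shorter band has the size predicted for a cut in the repeat.
5. Compare the lanes. When that band is present with wild type and absent with the mutant, conclude that the reporter is cut at the intended site.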